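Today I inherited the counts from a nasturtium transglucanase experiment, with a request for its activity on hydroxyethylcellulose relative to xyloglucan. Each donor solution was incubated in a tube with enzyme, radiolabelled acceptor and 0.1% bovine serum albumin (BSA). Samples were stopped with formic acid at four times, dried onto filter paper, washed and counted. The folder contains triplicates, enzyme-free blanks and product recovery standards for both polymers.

The most important step is to establish what the enzyme touched while it was active. Both donors were in solution, and the filter paper came in only after acid had stopped the reactions. That means I can calculate the ratio in the ordinary way.

I would hesitate if paper or cotton had been the donor. Activity on insoluble cellulose can be strongly suppressed at 0.1% BSA, probably because enzyme lodges on the fibres and reaches few chains. I would then titrate BSA into the percent range on both donors and measure how much enzyme the solid held back. Dissolved hydroxyethylcellulose presents no fibres, despite its name, and here the paper merely collects finished product. I have no reason to repeat anything at 3% BSA or to set up an enzyme elution.

First, I will confirm from the records that enzyme amount, acceptor concentration, donor concentration, pH and temperature matched between the tubes.

Next, I will subtract each donor's enzyme-free blank from its counts. I will use the recovery standards to correct for any product lost in washing, since the two polymers need not stay on the paper equally well.

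Then I will plot corrected counts against time for every replicate and fit the initial straight portion. If a late point flattens off, I will leave it out of the initial rate and say so.

Finally, I will divide the mean hydroxyethylcellulose slope by the mean xyloglucan slope and carry the uncertainty of both into the ratio. If the hydroxyethylcellulose signal cannot be distinguished from its blank, I will give an upper limit instead.

I will send back both rates, the ratio and the assay conditions, including the 0.1% BSA. I will describe the result as relative activity on two soluble donors, which is what was requested.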